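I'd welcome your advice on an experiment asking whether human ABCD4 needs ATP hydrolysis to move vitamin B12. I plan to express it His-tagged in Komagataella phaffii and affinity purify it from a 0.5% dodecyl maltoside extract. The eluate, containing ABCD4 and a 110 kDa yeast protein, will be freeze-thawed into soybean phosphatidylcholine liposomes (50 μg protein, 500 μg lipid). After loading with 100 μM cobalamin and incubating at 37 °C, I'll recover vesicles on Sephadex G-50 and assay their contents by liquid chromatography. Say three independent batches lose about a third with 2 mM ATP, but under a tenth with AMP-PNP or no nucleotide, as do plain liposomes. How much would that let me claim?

Let's draw the vesicles side by side and ask what differs. Plain liposomes lack ABCD4, but also the yeast protein and any detergent carried in with the eluate, so that comparison alone is weak. Our better comparison is the same proteoliposomes with different nucleotides. Passive leakage, surface binding and column losses should be shared, and without ATP these vesicles hold cobalamin as well as plain ones do. The contaminant therefore isn't making them appreciably leaky.

What wouldn't cancel is an ATP-dependent action of that protein. At 110 kDa it could be an ATPase, such as the plasma membrane proton pump, and it would recur in every batch. But to explain our result, it must release roughly a quarter of a bulky, hydrophilic cargo of about 1,350 Da, and only when hydrolysable ATP is present. Pumping protons wouldn't ordinarily do that, and yeast has no known cobalamin transport system. ABCD4, meanwhile, is an ABC protein already linked genetically to lysosomal cobalamin export. External ATP reaches its outward-facing nucleotide-binding domains, so efflux is just the direction we'd expect. The contaminant is a remote alternative.

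We can therefore claim that the reconstituted preparation exports cobalamin in an ATP-dependent way, with ABCD4 very probably responsible. Provided magnesium is matched, the failure of AMP-PNP supports a need for hydrolysis beyond nucleotide binding. We should disclose the co-purifying protein, and an ATPase-dead ABCD4 mutant purified identically would make the attribution direct, but the straightforward reading stands.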